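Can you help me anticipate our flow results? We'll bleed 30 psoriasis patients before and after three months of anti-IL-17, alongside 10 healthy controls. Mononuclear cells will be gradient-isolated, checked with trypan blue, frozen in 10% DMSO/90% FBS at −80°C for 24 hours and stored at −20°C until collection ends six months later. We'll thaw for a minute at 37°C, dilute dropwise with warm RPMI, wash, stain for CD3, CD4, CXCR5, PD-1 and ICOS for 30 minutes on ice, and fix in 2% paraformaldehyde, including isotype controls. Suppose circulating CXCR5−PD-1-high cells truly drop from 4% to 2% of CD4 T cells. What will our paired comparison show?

Cryopreservation works by holding cells cold enough that chemistry and ice recrystallisation nearly stop. At −20°C, medium containing 10% DMSO remains partly liquid, so cells sit in concentrated salt and DMSO while ice crystals grow. Over weeks to months, nearly all will die, and trypan blue before freezing won't reveal this.

Could thaw-related death distort a scarce subset? With proper storage, the losses are usually modest and manageable. Here, expect mostly debris and dead cells, which bind antibodies nonspecifically and lose markers. Isotype controls cannot correct that. Baseline samples will also have been stored three months longer than their partners, so pairing won't cancel the damage.

Your comparison will probably be uninterpretable, with too few intact CD4 cells to measure the fall from 4% to 2%. Any apparent difference could reflect storage.

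Transfer vials to liquid nitrogen vapour after the first 24 hours, or at least leave them at −80°C. Add a fixable viability dye, and thaw and stain each patient's pair together. That should make a true halving detectable in 30 patients.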